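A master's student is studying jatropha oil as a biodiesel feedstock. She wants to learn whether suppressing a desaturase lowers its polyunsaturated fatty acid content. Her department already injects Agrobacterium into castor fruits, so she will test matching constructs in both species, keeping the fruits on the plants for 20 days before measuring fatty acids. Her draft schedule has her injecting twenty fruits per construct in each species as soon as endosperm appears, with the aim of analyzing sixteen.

**Question 1. When should she inject the castor, and why?**

She should wait until roughly 40 days after pollination, when the endosperm produces oil most rapidly. Her draft would put expression ahead of oil storage, but injection at 20–30 days leaves hardly any seeds alive 20 days on. Seeds near 50 days are hardier but have little oil left to make.

**Question 2. Will twenty castor fruits be enough at the right age?**

No. Even using bacteria at an optical density of just 0.2 and a second hole to let pressure out, she should anticipate 50–60% abortion. She needs 16 ÷ (0.4 × the proportion of survivors expressing). That is forty at minimum, or fifty if the proportion is 0.8. Her age-matched empty-vector group needs a similar allowance.

**Question 3. Can she use the same date for jatropha?**

She cannot assume so, since the guidance is tentative even for castor. She should dissect dated jatropha fruits to locate oil filling, inject at several ages across that phase, and score survival and expression after the full 20 days, because earlier counts miss later deaths. The youngest age that provides enough expressing seeds is the one to use.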